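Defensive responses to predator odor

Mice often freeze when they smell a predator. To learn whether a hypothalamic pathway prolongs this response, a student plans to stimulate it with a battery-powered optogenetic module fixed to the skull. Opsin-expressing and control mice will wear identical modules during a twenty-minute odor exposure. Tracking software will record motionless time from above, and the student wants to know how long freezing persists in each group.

A quick tally of motionless time could report rest as prolonged fear. A loaded mouse may settle with its nose down or head tilted, letting the floor or wall carry the module. It may be freezing or resting, and careful review cannot reliably say which. Identical modules do not rescue the comparison, because resting in both groups could bury a real difference.

The essential precaution is to establish that freezing can be scored before committing the animals. Weigh everything on the skull, and choose the lightest, lowest, best-centered arrangement. Film habituated mice from the side and above for the full twenty minutes, without odor or stimulation, both with and without the module. Compare travel, stillness, and propping. Evidence on this problem is sparse and gives no safe weight, so the pilot must decide.

Should the module produce propping, or more stillness than daily variation explains, reduce the load or use a counterbalanced tether and pilot again. Set the motion threshold once head carriage is normal. In the experiment, list ambiguous time separately and analyze it as both freezing and rest. Where it remains frequent, those mice cannot supply a freezing result.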